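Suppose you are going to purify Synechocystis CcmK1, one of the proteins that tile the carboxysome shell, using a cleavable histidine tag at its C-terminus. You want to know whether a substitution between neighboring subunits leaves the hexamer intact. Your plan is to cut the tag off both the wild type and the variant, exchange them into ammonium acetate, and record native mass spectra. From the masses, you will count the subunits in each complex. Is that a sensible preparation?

Yes, it is. Some of you will hesitate at the protease step, because there is an experiment in which it costs you dearly. When you image CcmK1 on mica by liquid AFM, a positively charged C-terminal tag helps hold it to the negative surface, and you see mosaics of little dishes. Cut that tag off and you need magnesium and about eight times the protein, and the sheets you get are flat.

But ask where our molecules will be. They go from solution into an electrospray needle. We never ask them to stick to a surface or spread into a sheet, so an anchor has no job to do. Our question is how many subunits associate, and we would like the answer for the protein without an added tail.

So we proceed in the ordinary way. Digest, remove the protease and any uncut material, and exchange the buffer. Use gentle source conditions to keep the complexes together. Then divide each complex's mass by that of its cleaved monomer, and compare variant with wild type at equal concentrations. For this measurement, take the tag off.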